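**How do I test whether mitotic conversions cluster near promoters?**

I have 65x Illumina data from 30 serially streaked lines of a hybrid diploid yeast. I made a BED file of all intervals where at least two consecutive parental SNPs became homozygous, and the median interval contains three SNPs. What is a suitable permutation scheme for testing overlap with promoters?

**Best answer:** Fix the intervals first, or you may be mapping genotyping errors. Adjacent SNPs share reads and can look falsely homozygous together, even at your depth. Keep runs of at least ten SNPs before merging, and admit shorter ones only with independent confirmation. Ten is provisional, so sequence complete tetrads from several of your lines. Real tracts segregate 4:0, while false ones usually segregate 2:2. Use the lowest SNP count from which contradictions cease. Then shuffle the retained intervals among callable positions where they would also meet that minimum.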